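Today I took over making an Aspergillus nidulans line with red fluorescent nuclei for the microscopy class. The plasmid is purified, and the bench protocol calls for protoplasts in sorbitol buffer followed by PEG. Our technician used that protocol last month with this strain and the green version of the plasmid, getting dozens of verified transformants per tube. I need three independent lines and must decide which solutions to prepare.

Is there any reason to question the sorbitol? Buffer sugar can make or break transformation when a recipe is borrowed for an untried fungus, or when the sugar was picked only because protoplasts regenerate well on it. In that position I would cross mannitol, sorbitol and sucrose with several PEG concentrations and count transformants.

But last month's work already answers the question. This strain took up nearly the same plasmid in these solutions, and the outcome was verified transformants, far more than I need. Changing the fluorescent protein gives me no reason to expect a different buffer requirement.

I will therefore make the usual sorbitol buffer and PEG and follow the bench protocol as written. The green plasmid will be my positive control, and a tube without DNA will check the selection. I will pick about eight colonies to leave some spares, purify them from single spores, and confirm them by PCR and by red nuclear fluorescence against the parent. Three healthy lines will go to the class.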